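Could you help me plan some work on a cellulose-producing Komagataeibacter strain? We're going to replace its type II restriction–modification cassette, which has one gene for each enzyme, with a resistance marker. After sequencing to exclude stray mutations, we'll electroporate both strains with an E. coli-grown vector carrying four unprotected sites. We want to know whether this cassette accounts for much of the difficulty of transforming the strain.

Redesign the replacement so that it removes the endonuclease and leaves the methyltransferase working. A methyltransferase can keep a methylation-dependent nuclease switched off, in which case removing the cassette trades one obstacle for another. That has not been established for your organism, but sequencing would not reveal it, since it needs no extra mutation.

Electroporate the parent and the endonuclease-only mutant with your vector. Divide the mutant's colonies per microgram by the parent's, and do the statistics on log efficiencies. Repeat with vector recovered from the parent, which should bring the ratio close to one.

If you still want the full replacement, test it with equal masses of vector grown in itself, the parent and E. coli, using independent preparations. Similar yields mean that it is probably adequate for this vector. If only the E. coli DNA struggles, also consider another restriction–modification system. If its own DNA clearly outperforms the parent's, suspect methylation-dependent restriction, and see whether expressing the methyltransferase during competent-cell growth helps more than empty vector does. In that case, judge the cassette by the endonuclease-only strain.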